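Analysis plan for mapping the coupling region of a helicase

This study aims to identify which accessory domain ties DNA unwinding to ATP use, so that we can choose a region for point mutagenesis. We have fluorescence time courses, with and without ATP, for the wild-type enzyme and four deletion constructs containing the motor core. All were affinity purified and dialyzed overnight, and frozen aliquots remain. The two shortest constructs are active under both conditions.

Domain assignment will wait until nucleotide carryover has been assessed. Deletions may alter nucleotide retention, so ranking the existing rates could mistake retained fuel for uncoupling and misdirect the mutagenesis.

We will record A260/A280 for every construct, redialyze until values level off near 0.6, and reassay treated and untreated aliquots at identical concentrations under both ATP conditions. Absorbance alone cannot prove depletion, so the reassay will guide classification. Constructs that regain an ATP requirement will count as coupled. Those inactive in both conditions will be prepared again. Only persistent activity will prompt nuclease and passive-melting controls.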